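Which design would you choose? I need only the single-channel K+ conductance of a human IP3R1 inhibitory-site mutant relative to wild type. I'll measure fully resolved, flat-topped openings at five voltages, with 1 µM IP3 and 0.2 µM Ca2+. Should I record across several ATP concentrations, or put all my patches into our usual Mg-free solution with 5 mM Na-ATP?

People will warn that filtering clips brief events, but you are measuring only resolved ones. Comparing genotypes under a saturating modulator also looks risky, because it can flatten regulatory differences. Indeed, 5 mM free ATP can make such a mutant seem normally inhibited by high Ca2+.

To mislead you, however, that effect needs a conclusion resting on how much of the time the channel is open. Yours rests on the current that flows while it is open.

Take the usual 5 mM solution, in which 0.2 µM Ca2+ gives near-peak activity and plenty of events. Plot amplitude against voltage for each patch, and compare the slopes between genotypes.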